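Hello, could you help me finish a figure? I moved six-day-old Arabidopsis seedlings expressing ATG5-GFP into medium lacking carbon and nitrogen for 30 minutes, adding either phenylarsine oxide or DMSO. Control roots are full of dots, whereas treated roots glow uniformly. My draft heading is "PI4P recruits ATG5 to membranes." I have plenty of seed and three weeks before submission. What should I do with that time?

Spend it finding out whether ATG5 actually left the membranes. It could even be accumulating on structures too small and scattered to outshine the background. For now, write "Phenylarsine oxide prevents detectable ATG5 puncta."

First, repeat your exact treatment, adding fed controls. Grind the roots in cold sucrose buffer without detergent, clear twice for 15 minutes at 1,600 × g, reserve some lysate, and spin for 20 minutes at 137,000 × g.

Next, probe lysate, supernatant and pellet for ATG12–ATG5, ATG18, membrane-bound PIP2;7 and soluble UGPase. Divide each treated pellet's target/PIP2;7 ratio by its DMSO counterpart.

Separately, resolve ATG8–PE on a 13% gel with 6 M urea, beside an atg5 null extract that lacks the band.

Your heading needs ATG5 to leave the pellet while its total holds. If it stays and ATG8–PE drops, the block probably follows binding, at or before lipidation. If neither drops, suspect assembly.

Finally, this drug has other targets, so check viability, confirm PI4P loss with a reporter, and seek genetic support. Evidence for early-protein retention after PI4K inhibition rests on the drug alone.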